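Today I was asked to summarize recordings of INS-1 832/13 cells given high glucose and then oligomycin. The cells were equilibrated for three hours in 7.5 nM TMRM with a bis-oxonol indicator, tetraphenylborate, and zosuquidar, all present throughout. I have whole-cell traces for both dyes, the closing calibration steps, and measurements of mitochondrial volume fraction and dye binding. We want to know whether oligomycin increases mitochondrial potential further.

Can I trust whole-cell traces after oligomycin? They mislead in quench-mode rhodamine 123 recordings, where mitochondrial light is assumed constant and drug-induced dimming passes for hyperpolarization. These cells were in 7.5 nM TMRM, though, which is nonquenching. Their fluorescence follows dye content, so that artifact does not apply and whole-cell regions are appropriate.

I'll run the usual kinetic redistribution model with the calibration, volume fraction, and binding data, using the bis-oxonol channel to account for plasma membrane potential. Then I'll compare millivolts at the glucose plateau and after oligomycin.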